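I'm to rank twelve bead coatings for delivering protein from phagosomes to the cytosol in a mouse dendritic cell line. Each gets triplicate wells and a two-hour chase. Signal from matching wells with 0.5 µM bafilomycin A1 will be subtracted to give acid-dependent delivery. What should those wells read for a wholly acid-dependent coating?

This subtraction equates inhibited with absent. Yet blockers often leave a working remainder that lifts the baseline. Bacterial T7 promoters do this, expressing above background even under saturating repressor.

My equivalent is continued acidification. Those wells could read high, and I might discard the very coating that responds to the mildest acidity.

In dendritic cells, 0.5 µM bafilomycin can leave a slight pH drop, probably sustaining escape that ammonium chloride prevents. Not every lab finds this, so I'll check whether pHrodo beads brighten from their starting value under the drug. I'll also include wells kept in the lowest ammonium chloride concentration that stops brightening, remembering that it disturbs trafficking too. Until then, I'll label bafilomycin-resistant delivery only as "not requiring strong acidification".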